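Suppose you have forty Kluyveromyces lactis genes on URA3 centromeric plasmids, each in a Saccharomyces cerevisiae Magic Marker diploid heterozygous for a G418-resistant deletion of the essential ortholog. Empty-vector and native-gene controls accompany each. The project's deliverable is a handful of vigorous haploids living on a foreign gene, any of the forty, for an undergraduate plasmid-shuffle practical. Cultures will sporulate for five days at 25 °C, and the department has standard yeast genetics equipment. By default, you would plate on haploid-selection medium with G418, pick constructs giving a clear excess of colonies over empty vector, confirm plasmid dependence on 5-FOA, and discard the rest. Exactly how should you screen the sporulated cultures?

The default assumes that enough foreign genes complement, that their plasmids reach viable spores, and that the selected colonies really depend on them. The first two assumptions are comfortable. K. lactis is a fairly close relative of S. cerevisiae, so many of its essential genes should substitute, and only about five successes in forty are needed. Centromeric plasmids pass through meiosis well enough for bulk plating, and the native-gene controls reveal poor sporulation.

The third assumption is the most vulnerable. A diploid that escapes haploid selection, or a spore disomic for the relevant chromosome, can carry both the G418-resistant deletion and an intact native allele. An early escape event in one culture could even produce a convincing excess over empty vector without any complementation. However, such cells can lose the URA3 plasmid and grow on 5-FOA, whereas truly rescued haploids cannot. The planned confirmation therefore removes them. It also removes strains living on a chromosomal suppressor alone.

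Errors in the other direction are possible. A gene might support vegetative growth but fail during germination, or rescue so weakly that its colonies are overlooked. Tetrad dissection or a direct shuffle could resolve some of these cases, which would matter in a survey of replaceability. Here any handful will do, and weak complementers would make poor teaching strains.

The remaining risk is mainly the loss of candidates that the practical does not need, so the screen should go ahead as planned. Plate equal amounts of each sporulated culture and its controls on the usual Magic Marker medium with G418 and without uracil, and compare them after two to three days at 30 °C. From constructs clearly exceeding empty vector, streak out large colonies resembling the native-gene control. Keep a handful that grow vigorously but fail on 5-FOA, and discard the rest.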